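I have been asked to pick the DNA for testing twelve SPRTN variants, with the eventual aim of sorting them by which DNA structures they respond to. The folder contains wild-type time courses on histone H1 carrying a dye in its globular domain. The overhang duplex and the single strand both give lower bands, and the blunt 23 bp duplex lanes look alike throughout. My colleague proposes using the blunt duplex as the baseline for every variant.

I should move the dye to H1's C-terminal tip and redo the wild type before accepting that baseline. A short blunt duplex can activate SPRTN to trim about 2 kDa off this tail. Our present dye stays on the large remainder, which can run with uncut H1. Using those lanes as zero would hide real activity, and I would miss any variant that had lost it.

I'll put one Cy5 on a terminal cysteine and clear out the free dye. Each DNA gets a two-hour time course alongside no-DNA and no-enzyme reactions. I need Tris-Tricine gels, stopped with the front still on and scanned unstained, because the evidence will be a tiny peptide near the bottom. If it builds up beyond both controls while the parent fades, I count activation.

For sorting variants, I'll normalize full-length fluorescence to time zero, fit F(t) = P + (1 − P)exp(−kt), where P is the plateau, and compare initial rates, k(1 − P). Fragment sizes go in their own column. Each variant's baseline will be its reaction without DNA.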